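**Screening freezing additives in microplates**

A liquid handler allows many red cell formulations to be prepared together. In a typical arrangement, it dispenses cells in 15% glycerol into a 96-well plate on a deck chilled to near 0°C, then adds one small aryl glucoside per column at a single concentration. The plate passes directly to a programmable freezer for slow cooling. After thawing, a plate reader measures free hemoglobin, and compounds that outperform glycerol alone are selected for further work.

This design can discard good compounds because the cells never meet them while warm. β-PMP-Glc at 110 mM is protective after 5–10 minutes at room temperature, but with chilled or negligible contact it lowers integrity by roughly 10–20 percentage points relative to glycerol. More replicate wells will only reproduce that penalty.

Run the deck at room temperature and begin with a 10-minute hold before cooling. Count from each well's addition, and dispense simultaneously or in small batches so that column order does not determine exposure. Then prepare separate warm and chilled plates held for 0, 5, 10 and 30 minutes, with glycerol-only wells on every plate.

Include concentrations above and below the starting value. A lower dose may be harmful where a higher one helps, as can happen when β-PMP-Glc is halved to 55 mM, and related compounds can peak at quite different concentrations.

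Rank candidates by their best post-thaw advantage over matched wells. The suggested hold rests on one compound in small samples, so establish it afresh for each candidate and well volume.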